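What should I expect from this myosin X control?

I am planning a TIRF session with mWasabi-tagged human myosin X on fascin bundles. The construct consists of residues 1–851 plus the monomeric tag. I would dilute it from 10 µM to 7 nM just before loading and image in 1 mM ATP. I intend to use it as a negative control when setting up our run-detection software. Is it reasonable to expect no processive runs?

Yes, that is the right expectation.

Predicting an empty movie goes wrong with full-length human myosin X. People see its micromolar dimerization Kd and its autoinhibition and write it off, although it makes measurable runs when freshly diluted just as you describe. That protein has the region needed to pair two heads.

Yours stops at residue 851, before the dimerization region, and has no zipper to replace it. Monomeric mWasabi will not pair the molecules either. You have a single-headed motor in the stock and a single-headed motor in the chamber, so it cannot walk hand over hand however quickly you load it. Whatever explains the runs of the intact protein, it offers this fragment no route to them.

You may see spots land on a bundle and leave, along with some stuck to the glass. Those are just the events your software should reject. Record with the same exposure and buffer as your test samples, and use the 1–851 construct as your negative control as planned.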